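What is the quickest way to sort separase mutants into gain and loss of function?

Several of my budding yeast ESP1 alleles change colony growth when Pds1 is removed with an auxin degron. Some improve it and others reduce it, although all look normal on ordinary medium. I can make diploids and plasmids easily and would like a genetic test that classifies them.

Most people would start with heterozygotes and call the dominant suppressors gain of function. Here that can mislead you twice. Total separase activity matters, so weak and strong alleles can both be semi-dominant. Also, a degron leaves some securin, and the cells may be suffering from unrestrained separase, in which case the suppressors are the weak alleles.

Make two transformants of the degron parent first, one with empty vector and one with centromeric wild-type ESP1. Compare dilution series at 25°C on plain and auxin plates, starting at 500 µM and aiming for poor but visible control growth.

Provided the ESP1 plasmid is harmful on auxin, classify your better growers as less active and your worse growers as more active. Rescue or no response means you cannot use that rule. Confirm by adding each allele as an extra copy, expecting damage to rise from weak through normal to hyperactive.

Crossing to pds1Δ won't sort them, as both classes may be sick. The rule rests on mild phosphosite alleles, so check severe ones by imaging anaphase timing.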